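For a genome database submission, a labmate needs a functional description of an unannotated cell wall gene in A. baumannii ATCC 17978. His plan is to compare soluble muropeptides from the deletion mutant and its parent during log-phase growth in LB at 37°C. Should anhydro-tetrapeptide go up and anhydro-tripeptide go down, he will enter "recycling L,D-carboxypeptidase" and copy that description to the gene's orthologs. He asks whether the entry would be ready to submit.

The natural first move is to name the enzyme whose substrate rises and whose product falls. Here that could spread a wrong annotation, because cells lacking the transpeptidase LdtAb show this pattern as well as cells lacking the carboxypeptidase ElsL.

He should search his spectra for UDP-MurNAc-tetrapeptide, confirming that UDP-MurNAc-pentapeptide is detectable. The tetrapeptide precursor builds up without ElsL, but not without LdtAb alone. If it accumulates, he should check that the gene's effect vanishes in an ampG deletion background, where import is blocked, and assay the purified protein. If it is absent, he should compare muramidase digests of mutant and parent sacculi. Missing 3-3 cross-links and tripeptide stems indicate lost transpeptidase activity.

Why would two different losses look alike? Without ElsL, imported fragments go untrimmed in the cytoplasm. Without LdtAb, the wall has no tripeptide stems, and its fragments presumably inherit that composition, although that link is an inference.

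He should hold the entry, and the ortholog labels, until those checks support a specific reaction.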